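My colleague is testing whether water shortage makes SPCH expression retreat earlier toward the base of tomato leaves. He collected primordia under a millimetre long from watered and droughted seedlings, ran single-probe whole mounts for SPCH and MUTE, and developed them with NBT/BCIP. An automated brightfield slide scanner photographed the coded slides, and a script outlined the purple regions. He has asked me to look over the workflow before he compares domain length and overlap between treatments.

Coding the slides and automating the outlines make the scoring consistent, but the scanner can record only what the chemistry reveals. Scattered SPCH cells outside the dense basal patch may stay colourless. If drought merely thins out the distal expressing cells, the script could report a retreat and reduced overlap with MUTE although the outer limit has not moved.

I recommend remapping both treatments by tyramide fluorescence, still with one gene per specimen. He should peroxide-quench and block the hybridized, washed tissue, then detect DIG with a mouse antibody, a peroxidase-linked anti-mouse secondary and Alexa Fluor 488 tyramide. Sense samples must remain blank. Two days in ClearSee with 1% Calcofluor White will clear the primordia and outline their cells. Full-length confocal stacks should replace the scans, and he should compare the relative positions of positive epidermal cells in primordia of similar length.

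Such missed expression has limited, qualitative support and may not occur in tomato. His scans remain a useful survey, and setting them beside the fluorescence maps will settle that question.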